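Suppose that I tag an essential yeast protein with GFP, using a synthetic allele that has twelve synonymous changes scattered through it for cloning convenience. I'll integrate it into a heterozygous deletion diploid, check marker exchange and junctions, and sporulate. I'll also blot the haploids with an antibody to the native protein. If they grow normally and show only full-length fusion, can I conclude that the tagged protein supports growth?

Best answer. Rescue by untagged or cleaved protein is the standard objection, and your blot addresses it. The design also puts dispersed changes into a cell with a wild-type gene, where some may be erased, probably by recombination or repair. For a phosphosite mutant, that can restore amino acids and produce misleadingly normal growth.

Some of your twelve changes may well be lost too. But they are synonymous, so every mixture of original and synthetic codons encodes the same fusion, and your question concerns only that protein.

Proceed with the checks you've listed, without tracking the individual codons. Compare the tagged haploids with their untagged sisters on the same medium. If growth matches and the blot shows only the fusion, you can conclude that the tagged protein supports normal growth under those conditions.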